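If you study ribosomes, you might assume that the harder you stall them, the better you preserve their attached proteins. But an hour of strong cycloheximide can lose a partner that brief, mild treatment retains, probably because the cell reacts by arresting translation initiation. Turn up a preparatory step, and you may change the state that you came to observe.

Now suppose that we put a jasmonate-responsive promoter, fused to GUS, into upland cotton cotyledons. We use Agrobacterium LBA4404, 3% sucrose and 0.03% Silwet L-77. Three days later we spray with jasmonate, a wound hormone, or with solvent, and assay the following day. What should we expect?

Notice that our preparation touches the pathway under study. Whenever that happens, the control is partly treated before the experiment begins. Our strain and surfactant are the heavy drug dose, and the solvent-sprayed seedlings are the state we hoped to preserve. So expect plenty of GUS, but probably a high baseline and modest induction. You might dismiss a responsive promoter as sluggish.

The trade-off has to be learned, because we don't know why the strains differ. LBA4404 delivers roughly ten times the activity of GV3101 and four times that of EHA105. Reach for it when you're short of signal. But it raises wound transcription, and so does Silwet. For this question, use EHA105 with 0.01% Tween 20 in both groups, and measure the wound marker GhWRKY40 against untouched seedlings to see how much disturbance remains.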